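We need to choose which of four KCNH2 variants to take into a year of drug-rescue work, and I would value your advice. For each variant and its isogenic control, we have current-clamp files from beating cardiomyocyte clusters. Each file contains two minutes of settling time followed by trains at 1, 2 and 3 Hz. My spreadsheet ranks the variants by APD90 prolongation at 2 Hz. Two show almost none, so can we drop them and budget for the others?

Rebuild the ranking before dropping either. From stable stretches of your settling time, extract spontaneous APD90, take-off potential, upstroke velocity and cycle length. A variant can look normal when paced, probably because stimuli arrive before its late-diastolic voltage departs from the control's.

Replace the 2 Hz column with 1 Hz values and capture fractions, since quicker trains preferentially discard the most prolonged clusters. Keep any variant prolonged in either mode, correcting for both tests and checking that slower beating is not responsible. Confirm it in a fresh differentiation before committing the budget.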